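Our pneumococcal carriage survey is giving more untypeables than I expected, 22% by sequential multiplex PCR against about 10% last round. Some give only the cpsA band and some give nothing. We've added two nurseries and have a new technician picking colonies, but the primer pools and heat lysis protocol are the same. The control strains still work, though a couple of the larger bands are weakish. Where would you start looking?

I'd start with colony picking, since viridans streptococci are easily mistaken for pneumococci, but your two patterns probably have different causes.

- For isolates with no bands, check optochin susceptibility and bile solubility. Re-extract confirmed pneumococci and repeat alongside lytA PCR. Recovered bands implicate the lysate, while lytA positives still lacking cpsA are probably nonencapsulated, although 25F and 38 can also miss cpsA.
- For those with only cpsA, the weak controls suggest that larger products are dropping out. Retest about ten with fresh primer pools and master mix. Persistent failures may be serotypes outside your panel, so use Quellung or sequencing.

Before any bench work, split the results by nursery and picker. Clustering in the new nurseries could mean a real circulating clone, while an excess for one picker calls for a refresher.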